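Immunologists culture blood cells in low oxygen to learn how it restrains natural killer cells. Interferon output is depressed on day three but exceeds that of controls after a week, probably because the controls divide and lose output.

Embryologists test whether worms assemble a DNA-unwinding enzyme by blocking its removal and inspecting chromosomes later, at mitosis. Enzyme that assembled but never switched on can be missing too, possibly through instability. Both methods look after the informative state has passed.

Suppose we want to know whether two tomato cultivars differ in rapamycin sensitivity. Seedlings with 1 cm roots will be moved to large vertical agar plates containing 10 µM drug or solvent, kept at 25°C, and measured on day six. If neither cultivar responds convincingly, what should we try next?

Again, one late observation stands for a changing response, so recovery can conceal what came first. Slowed elongation corresponds to the early interferon deficit or the briefly bound enzyme. Averaged with later growth, it could leave a sensitive cultivar labelled resistant.

Arabidopsis roots on plates can escape this dose within one or two days, possibly because it precipitates. Tomato needs its own time course. Mark each tip at transfer and every 24 hours, and look for precipitate. Since controls also change with age, divide each daily increment by the same cultivar's solvent increment for that day. If the ratios drift back to 1, compare cultivars over a common interval before that happens, and report recovery time separately.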